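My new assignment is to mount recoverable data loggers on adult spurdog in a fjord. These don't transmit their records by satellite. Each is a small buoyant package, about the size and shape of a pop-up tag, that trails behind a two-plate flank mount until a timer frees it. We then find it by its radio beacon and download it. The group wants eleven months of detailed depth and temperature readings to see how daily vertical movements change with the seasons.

Most people would wire the plates through the muscle near the back of the first dorsal fin, comfortably away from the spine. But that muscle is thin, and with trailing satellite tags the wires can travel right out of it in some six to seven months. Drag is the presumed reason, and my package will pull in much the same way. Even a flawless six-month pilot wouldn't reassure me. I need the front wire held by the cartilage at the spine's base.

First, I'll cut open a dead spurdog of our target size. There is no established depth to copy, so I have to see the cartilage and how much room there is above the vertebral column.

For each fish I'll pack two plastic plates of about 45 × 10 × 2 mm, with 3 mm silicone pads underneath, plus 0.8 mm stainless steel wire and 1 mm braided nylon for the harness.

At the tagging cradle, I'll find the spine on the fin's leading edge and hold the plates below the fin on opposite sides, front holes over its base. The first hollow needle goes flank to flank through the cartilage right where the spine begins, touching neither hard spine nor vertebrae. If it slides as easily as through muscle, I should recheck my position. The second goes parallel through muscle, one hole spacing behind. Then I'll feed the wires through, fix the plates and adjust the loop so the logger clears the fin with little slack to snag.

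I'm borrowing from limited experience with satellite tags on pregnant females, which doesn't cover this logger, smaller sharks or more than a year. I'll log a cause for each early ending and examine the wires on any fish caught again. If a logger floats up early with harness and plates attached, I'll suspect that the tissue gave way.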